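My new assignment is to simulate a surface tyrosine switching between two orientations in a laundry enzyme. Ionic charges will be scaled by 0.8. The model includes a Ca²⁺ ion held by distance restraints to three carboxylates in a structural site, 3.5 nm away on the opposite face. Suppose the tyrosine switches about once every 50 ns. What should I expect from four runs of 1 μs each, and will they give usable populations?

Calcium, carboxylates and 0.8 make me pause, because that combination can give calcium binding that is too weak. If I were comparing it with magnesium, I could end up with a false preference of around 3 kJ/mol, and I would test both ions against acetate before starting.

But this calcium is tied in place, far from the tyrosine, and serves only to hold its site together. It cannot escape, and I never use its binding free energy. I have no reason to recalibrate it.

What limits me is the number of switches. Four microseconds at one per 50 ns gives about 80, or 40 round trips. If the orientations are similarly populated, I should expect a standard error of five or six percentage points. That will reveal a strong preference but not a subtle one.

I'll start two runs in each orientation, discard equilibration, assign states from the side-chain dihedrals, and compare populations across runs. I'm keeping 0.8 and the existing restraints, and submitting the four jobs as planned.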